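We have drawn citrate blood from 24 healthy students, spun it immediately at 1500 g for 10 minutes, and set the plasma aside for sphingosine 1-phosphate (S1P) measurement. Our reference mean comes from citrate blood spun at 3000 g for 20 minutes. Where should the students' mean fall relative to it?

Write measured S1P = circulating S1P + residual platelet S1P + S1P released during spinning.

Ten minutes at 1000–2000 g can remove the large platelet term. Twenty minutes at 2000 g or more can slightly raise readings, possibly because compressed erythrocytes feed the last term. The sum therefore need not keep falling with force.

Platelet clearance varies inexplicably between laboratories, so obtain counts for both preparations. Only if both are platelet-poor should you predict a somewhat lower student mean. Findings elsewhere are mixed, so test this by splitting fresh blood between both spins.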